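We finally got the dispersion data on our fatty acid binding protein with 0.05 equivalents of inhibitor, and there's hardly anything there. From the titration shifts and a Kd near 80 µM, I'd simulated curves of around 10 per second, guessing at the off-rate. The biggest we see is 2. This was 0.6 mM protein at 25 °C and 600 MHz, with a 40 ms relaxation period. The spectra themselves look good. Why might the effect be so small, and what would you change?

My best bet is that exchange is faster than you guessed. Your concentrations should give about 4.4% bound, and a Kd of 80 µM with typical on-rates implies an off-rate of roughly 800 to 8,000 per second. For a 1 ppm nitrogen shift, exchange at 3,000 per second contributes only about 2 per second, and CPMG pulsing up to 1 kHz refocuses only part of that.

There are three possibilities worth separating:

- If exchange is too fast, your titration peaks will have moved smoothly with modest broadening. Cool to 5 to 10 °C and use 800 MHz or above if available, which gives at least 1.8 times the exchange contribution.
- Occupancy may be lower than planned. You have only 30 µM inhibitor, so precipitation, adsorption or a stock error matters, and copurified fatty acid can compete. Overlay this sample's HSQC with the apo spectrum. In fast exchange, the big movers should have travelled about 4% of their full shift. If they haven't, check the stock by quantitative NMR and delipidate the protein, particularly if this is a different batch.
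- If exchange is too slow, the titration will have shown free peaks fading and bound peaks appearing. The dispersion then levels off near the bound fraction times the off-rate, so 2 per second implies an off-rate around 45. Warm to 35 °C and sample more low CPMG frequencies.

Before booking more time, fit the lineshapes in your existing titration to estimate the off-rate, then resimulate. Assuming it is fast, I'd raise the same sample to 0.15 equivalents, which should nearly triple the effect, and cool it to 10 °C. Keep the 40 ms period unless the signal becomes too weak, and record just the reference and the lowest and highest CPMG frequencies before committing to a full series.

A less likely cause, worth considering if binding-site peaks stayed weak near saturation, is exchange within the complex. This can raise the bound R2 and shrink the dispersion, mimicking low occupancy when both states are given the same R2. In that case, verify the concentrations, fix the bound fraction from your Kd, and float the bound R2 using data at two fields.

If the curves remain shallow, amide proton CPMG or nitrogen R1rho reaches faster exchange, and the lineshape fit may already give the rate you need.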